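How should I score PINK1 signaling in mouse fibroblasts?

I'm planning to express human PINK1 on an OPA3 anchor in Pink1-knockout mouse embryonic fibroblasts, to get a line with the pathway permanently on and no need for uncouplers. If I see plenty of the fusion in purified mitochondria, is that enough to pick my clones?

No. In a human HEK293 line, that fusion piles up without detectably phosphorylating ubiquitin, even with an uncoupler. Labs get different results, and mouse fibroblasts are an open question, so assume the band proves only delivery. Build HSP60(1–27)–PINK1(111–581), leaving everything from Ile111 intact; it activates in human cells but needs depolarization. Compare both fusions with wild type, with and without 10 µM CCCP for 3 hours, blotting phospho-Ser65 ubiquitin. If the HSP60 version responds and the anchor stays silent, as I'd expect, pick HSP60 clones by their CCCP-induced phospho-ubiquitin.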